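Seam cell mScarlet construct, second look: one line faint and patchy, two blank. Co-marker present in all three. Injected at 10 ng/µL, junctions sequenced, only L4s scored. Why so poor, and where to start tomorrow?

My best bet is too little expression at 10 ng/µL, with array mosaicism explaining the patchiness. Next come a promoter that peaks before L4 and a fragment missing an enhancer, which can be intronic in seam genes. An internal mutation is less likely, but junction reads wouldn't catch it.

Tomorrow, examine embryos through adults from all three lines at 40x or 63x, and send the plasmid for full sequencing. Bright younger animals point to timing, while different cells glowing in each animal suggest mosaicism.

If every stage is weak and the sequence is clean, reinject at 30 to 50 ng/µL with carrier to 100 ng/µL and screen at least five lines. Should those fail, include more regulatory sequence or switch to the established SCM promoter. If the original seam reporter had native introns that yours lacks, try co-injecting them as short PCR products at 2 to 6 ng/µL each. That shortcut is uncertain with plasmids, so build them in if seam signal doesn't improve.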